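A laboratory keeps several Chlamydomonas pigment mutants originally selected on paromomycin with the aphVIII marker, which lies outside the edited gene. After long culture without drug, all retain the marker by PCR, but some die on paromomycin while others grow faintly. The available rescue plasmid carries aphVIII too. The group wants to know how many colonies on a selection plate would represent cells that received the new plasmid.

Among N viable cells, let fraction t gain new resistance and fraction b of the remainder survive through old marker expression. Colonies total N[t + (1 − t)b], so the genuine share is t/[t + (1 − t)b]. Because t is tiny, even slight residual expression can swamp it. Complete silencing brings b near zero, although PCR remains positive. Therefore, choose recipients with no growth on drug, no detectable marker transcript and no resistant colonies after mock transformation, despite good viability. This reasoning extends limited Phytophthora evidence, so confirm that fresh marker works by genotyping a pilot batch.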